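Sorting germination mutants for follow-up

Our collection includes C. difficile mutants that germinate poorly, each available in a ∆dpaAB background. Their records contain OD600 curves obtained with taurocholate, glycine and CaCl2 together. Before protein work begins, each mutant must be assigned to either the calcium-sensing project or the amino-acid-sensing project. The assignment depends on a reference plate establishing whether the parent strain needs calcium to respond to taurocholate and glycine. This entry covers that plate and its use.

1. **Make the baseline with no added calcium, using untreated buffer.** This choice matters most. Calcium is half-maximal as sole co-germinant at about 2–5 mM, but low-micromolar amounts appear necessary for germination itself, probably as a cofactor. Depletion would silence even the parent and make glycine sensing seem dependent on a calcium signal. Avoid Chelex too, although its effect is untested.

2. **Use the ∆dpaAB parent as the reference.** Wild-type spores release calcium that stimulates their neighbors.

3. **Supply 0.2% taurocholate and 50 mM glycine, with and without millimolar CaCl2.** Dipicolinate-free spores need about fourfold more glycine, so 20 mM may give no response.

4. **Check weak curves.** Expect only a 10–15% drop in an hour without added calcium, against about 35% for full germination. Include ∆cspC for settling and 1% taurocholate with 10 mM glycine as a stronger condition. Confirm doubtful responses by pro-SleC cleavage. A real baseline response means that the calcium signal is dispensable.

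5. **Titrate EGTA in separate wells.** Cover zero to 50 µM, sampling densely from 2 to 10 µM, and select the lowest dose that largely blocks germination, usually around 5 µM. Repeat for each new strain or buffer, since these values derive from one background in HEPES/NaCl at pH 7.5.

6. **At that dose, compare no addition, EGTA, equimolar CaCl2, and both.** Inhibition with at least partial rescue supports a trace requirement only if calcium alone does not stimulate. Otherwise, the dose cannot distinguish the roles.

7. **Assign mutants from chelator-free wells.** Compare each with the parent in taurocholate plus glycine and in taurocholate plus millimolar calcium. A selective defect suggests the appropriate project, while failure in both suggests a shared step.

8. **Record the limits.** Never label a strain calcium-independent from this plate. Describe the cofactor role as inferred, because its target is unknown and EGTA binds other metals.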